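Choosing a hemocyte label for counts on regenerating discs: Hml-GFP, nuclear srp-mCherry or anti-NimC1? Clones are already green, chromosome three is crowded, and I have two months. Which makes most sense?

I'd use nuclear srp-mCherry (srpHemo-H2A::3xmCherry), choosing a second-chromosome insertion. It stands out from green clones, needs no staining, and lets you count clumped hemocytes. Two or three generations take about four to five weeks, so start now, ideally bringing it in through the parent with the simpler genotype.

- Anti-NimC1 is better if the fly would be slow to arrive or needs recombining. It requires no crosses, but labels only plasmatocytes, and some common stocks lack the epitope, so test a larval bleed first.
- Hml-GFP is the one to skip, since it clashes with your clones.

While the crosses run, pilot the antibody with a far-red secondary. That gives you a fallback and, later, a check that the red nuclei on your discs are hemocytes. Even with the reporter, try three or four gentle 10-minute washes to clear loosely stuck cells. This may not suit every setup, so compare zero to five washes on regenerating and control discs.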